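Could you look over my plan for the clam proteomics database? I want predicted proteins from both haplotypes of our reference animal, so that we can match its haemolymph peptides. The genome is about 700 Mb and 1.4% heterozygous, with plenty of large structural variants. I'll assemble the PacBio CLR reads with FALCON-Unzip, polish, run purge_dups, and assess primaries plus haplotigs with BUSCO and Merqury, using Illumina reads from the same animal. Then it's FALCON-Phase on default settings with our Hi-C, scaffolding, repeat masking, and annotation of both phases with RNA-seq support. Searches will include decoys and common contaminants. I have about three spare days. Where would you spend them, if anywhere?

At 1.4% heterozygosity, FALCON-Unzip should separate much of this genome, and purge_dups addresses the alternative alleles that end up among the primaries. CLR indels could disrupt reading frames, but polishing is planned, and Merqury with reads from the same animal will expose poor consensus accuracy. Decoys and contaminants cover the usual search problems.

But is the sequence being assessed the same sequence being annotated? BUSCO and Merqury will see primaries plus all haplotigs, whereas the database will come from the two phases produced afterwards. Those are interchangeable only if phasing keeps everything.

It need not. FALCON-Phase places haplotigs by aligning them to their primaries, then uses Hi-C to sort the paired blocks. Haplotigs that align poorly or ambiguously can be left out, and where no alternative is placed, both phases receive the primary sequence. Large structural variants make that more likely, as could any renaming or reassignment during purging that disturbs the pairing of haplotigs with primaries.

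Would the loss be noticed? Both phases could have the expected length and excellent BUSCO scores while carrying the same allele across the most divergent regions. Those regions may well include the variable immune genes whose products circulate in haemolymph, and their missing peptides would simply go unmatched. RNA-seq support cannot restore a gene absent from the sequence being annotated.

Long-range phase switches matter much less, because a protein is equally searchable whichever phase holds it. Tuning Hi-C phasing or scaffolding would therefore add little.

I would spend the time directly after FALCON-Phase on one comparison. Rerun Merqury on the two phases together, using the existing k-mer database, and compare completeness and heterozygous k-mer recovery with the earlier primaries plus haplotigs. That should take hours. If recovery is essentially unchanged, carry on and keep the remaining days. If it falls, use them to identify the omitted haplotigs, mask and annotate them as additional sequences, and add their nonredundant proteins to the database. They do not need a place on a scaffold to match a peptide.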